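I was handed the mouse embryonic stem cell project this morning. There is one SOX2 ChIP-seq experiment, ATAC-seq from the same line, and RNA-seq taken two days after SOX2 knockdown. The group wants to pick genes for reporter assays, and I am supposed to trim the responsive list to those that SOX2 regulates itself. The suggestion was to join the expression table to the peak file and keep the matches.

That join could discard real targets, because ChIP can miss occupied sites. For SOX2, misses lie mainly in closed chromatin, though their function is largely untested. I'll check our exposure by comparing accessibility at independently mapped sites we detect and miss. Another good ChIP dataset may rescue many genes, but two blanks won't prove absence. So I'll scan every responsive promoter and keep peakless genes with proximal motifs as "possibly direct, binding unconfirmed." They stay until tested without crosslinking or antibodies, by motif mutation or UV damage footprinting with targeted capture.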